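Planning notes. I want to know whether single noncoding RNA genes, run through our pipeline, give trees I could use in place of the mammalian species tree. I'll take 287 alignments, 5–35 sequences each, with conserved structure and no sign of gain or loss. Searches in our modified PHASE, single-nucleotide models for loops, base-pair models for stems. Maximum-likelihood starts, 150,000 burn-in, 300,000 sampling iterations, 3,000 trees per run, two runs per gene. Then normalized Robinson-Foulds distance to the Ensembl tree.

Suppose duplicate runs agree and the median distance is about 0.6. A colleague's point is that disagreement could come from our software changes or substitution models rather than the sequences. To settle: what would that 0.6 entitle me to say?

Let's write down what we are comparing: a tree from one short gene through our pipeline, and the Ensembl tree pruned to the same species. For resolved trees, a distance of 0.6 means that about 60% of the internal splits differ. Agreement between runs makes poor sampling an unlikely cause.

Our colleague is right that a software error or unsuitable model would be shared by both runs, and would not cancel against a reference built another way. It could contribute substantially, although short, conserved genes often have too few substitutions to resolve up to 32 internal branches anyway. But we asked whether these genes, through this pipeline, can replace the species tree. The software and models are part of what we are testing, so the answer holds whichever is responsible.

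Could the comparison itself be unfair? Some reference branches are uncertain, and true gene histories can differ around rapid radiations, but those should affect a minority of splits, well short of 60%. Unresolved consensus trees can also add distance without contradicting the reference, so we should state how we treated them. A largely unresolved tree is still a poor substitute.

We can therefore say that single noncoding RNA genes, analysed this way, typically give trees far from the accepted mammalian tree and should not be used in its place. We cannot say that the sequences are to blame, that their true histories differ, or that every method would fail. Simulations on the species tree and an independent program would address the cause, but our practical decision does not need them.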